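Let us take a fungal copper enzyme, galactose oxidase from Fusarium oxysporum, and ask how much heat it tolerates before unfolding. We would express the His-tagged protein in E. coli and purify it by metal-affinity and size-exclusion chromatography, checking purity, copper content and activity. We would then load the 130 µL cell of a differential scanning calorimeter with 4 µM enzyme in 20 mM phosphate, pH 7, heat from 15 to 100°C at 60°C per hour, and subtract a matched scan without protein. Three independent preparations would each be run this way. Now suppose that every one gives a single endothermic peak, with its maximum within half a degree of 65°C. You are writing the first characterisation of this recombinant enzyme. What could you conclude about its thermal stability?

I first wonder whether there is enough protein to give a real peak. At 4 µM, 130 µL holds about 0.5 nmol, or roughly 35 µg of a 70 kDa enzyme. A rough unfolding enthalpy of 1,000 kJ/mol gives 0.5 mJ. At one degree per minute, a transition five to ten degrees wide absorbs that in five to ten minutes, so I expect about 1–2 µW, against noise of tens of nanowatts in a modern microcalorimeter. That is ample. The buffer also exceeds the protein 5,000-fold, and phosphate changes pH little on heating.

Could I be melting the wrong form? Expression in E. coli can leave this enzyme short of copper, which could lower its stability. But copper content and activity are checked, and a substantial population with a very different stability should give a shoulder or second peak. None of the three preparations suggests that.

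Then I set the heating rate against the rate of irreversible damage. A large protein may aggregate or lose its metal within the minutes it spends crossing the transition, making the peak depend on scan rate. A severalfold change in rate might move it by roughly a few degrees. That is a reason to state the conditions, but it would not change my overall description.

I would conclude that the enzyme is moderately thermostable, unfolding in one reproducible transition with an apparent melting temperature of about 65°C in 20 mM phosphate, pH 7, at 60°C per hour. Reversibility and lifetime at a given working temperature would be separate measurements.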